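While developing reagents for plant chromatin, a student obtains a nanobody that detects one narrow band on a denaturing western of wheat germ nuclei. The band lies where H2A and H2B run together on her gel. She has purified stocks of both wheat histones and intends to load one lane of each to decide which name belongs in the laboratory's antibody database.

1. Does the narrow band establish that one histone carries the epitope?

No. Overlapping H2A and H2B may reassociate after transfer, and a nanobody can require that dimer.

2. What should she add to her gel?

She should add an equimolar H2A–H2B lane, matching each histone's amount to its individual lane. Signal exclusively from the pair indicates partner dependence.

3. How would she confirm that reading?

Overlaying each blotted histone with its soluble partner should restore binding, while buffer should not. An ELISA should detect the dimer but neither subunit.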